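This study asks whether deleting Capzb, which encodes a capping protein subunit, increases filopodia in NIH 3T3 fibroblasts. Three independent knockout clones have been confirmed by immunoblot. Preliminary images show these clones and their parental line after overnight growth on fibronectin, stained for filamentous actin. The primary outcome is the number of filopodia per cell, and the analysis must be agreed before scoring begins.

The primary comparisons will use uncoated glass and poly-L-lysine, with fibronectin as the strongly adhesive reference. Fibronectin alone could give a false negative, because knockouts that form many filopodia on weakly adhesive surfaces can instead accumulate stress fibers and focal adhesions on it. Every line will go on every surface, with serum held constant. For each clone, we will calculate mean knockout count minus mean parental count on each substrate, then compare these differences across substrates. We assume no particular effect size, since it is not established. Each conclusion will specify its substrate.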